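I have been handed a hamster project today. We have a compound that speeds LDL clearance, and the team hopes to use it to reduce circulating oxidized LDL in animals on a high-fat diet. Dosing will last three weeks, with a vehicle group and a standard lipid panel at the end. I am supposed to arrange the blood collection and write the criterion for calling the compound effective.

The lipid panel will tell me how much LDL remains, but I also need to know how oxidized it is. Relative to vehicle, those two factors multiply to give the approximate total. When secretion is briefly blocked in mice, losing half the LDL can be offset by about twice the oxidation in the remainder. That evidence is thin, and I cannot assume it carries over to hamsters or faster clearance. I will have to measure it.

My criterion will be lower oxidized LDL per mL, by more than assay imprecision and control variation can explain.

I will have EDTA and antioxidant ready in the tubes. Equal plasma volumes will go into an E06 immunoassay for oxidized phospholipids and an apolipoprotein B assay validated for hamsters, with native and oxidized LDL standards. Their ratio gets its own column because it describes individual particles. I will also measure 8-isoprostane in gel-filtered LDL at matched protein and multiply by relative LDL concentration.

If only cholesterol drops, I will recommend targeting oxidation as well.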